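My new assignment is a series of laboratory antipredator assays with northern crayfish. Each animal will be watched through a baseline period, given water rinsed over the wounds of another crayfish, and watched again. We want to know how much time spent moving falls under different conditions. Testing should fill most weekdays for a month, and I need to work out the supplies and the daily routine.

Cut-site rinse from this species still makes crayfish move less after about a month at −20°C, despite the belief that freezing inactivates it. Killing a donor every morning may therefore be needless. The stored rinse also works about as well at one donor per 10 L as undiluted, though the response vanishes near one per 100 L.

That is known for just one population, and not every lab gets the same outcome, so my most important job is to check it here. I'll make a pilot batch first.

I'll euthanize at least three donors, with both sexes represented. Each gets a cut across the palm of each claw and between abdominal segments 1–2, 3–4 and 5–6. Flushing both faces of every cut with 10 mL of water apiece gives 100 mL per donor. I'll filter and pool the rinse, divide it into daily aliquots, and put them at −20°C immediately.

For use, I'll thaw one and make 2 mL up to 200 mL, giving one donor per 10 L. The dose is 20 mL per 10 L of tank water, delivered within 3.5 hours. I'll discard leftovers.

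Once the pilot batch is a month old, I'll assign animals to thawed rinse, equally diluted fresh rinse or water. I must use the working dilution, since full-strength stock could conceal lost potency. Food odour goes in before both the baseline and test periods to keep the animals active, and I'll score each animal's moving time against its own baseline.

If both rinses fail, I'll reconsider the dose and assay. If only the thawed one falls short, I'll dilute it less or keep using fresh. If it performs like fresh and better than water, I'll prepare a new batch the same way and run the month's assays from the freezer.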